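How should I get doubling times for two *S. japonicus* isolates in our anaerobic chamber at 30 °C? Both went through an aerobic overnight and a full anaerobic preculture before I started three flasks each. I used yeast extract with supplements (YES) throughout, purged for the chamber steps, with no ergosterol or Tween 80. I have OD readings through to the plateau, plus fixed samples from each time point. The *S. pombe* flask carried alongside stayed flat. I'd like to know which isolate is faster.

Fit the curves you already have and compare the doubling times in the ordinary way. The medium would need investigating if you had used Edinburgh Minimal Medium, where anaerobic results are mixed across laboratories for unknown reasons and you would have to check growth in your own chamber first. You used YES, which is a tested medium for this purpose and needs neither ergosterol nor Tween 80. Your preculture has diluted the lipids made in air, and the flat *S. pombe* curve gives no sign of an oxygen leak.

1. Subtract the reading of sterile YES from each measurement, unless the instrument was already blanked with it. Correct for any dilutions, and leave out readings beyond the instrument's linear range.
2. Plot ln(OD) against time separately for all six flasks.
3. Select the straight stretch after the lag and before the approach to the plateau. Apply the same selection rule to both isolates.
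4. Fit a line to each stretch to obtain its slope, μ. If the residuals curve systematically, narrow the window, because it probably includes growth that was not exponential.
5. Calculate ln(2)/μ for each flask. With time entered in hours, this gives the doubling time in hours.
6. Report the mean and spread for each isolate, along with the difference and its confidence interval. Treat flasks as the replicates, since successive readings from one flask are not independent. If each isolate's flasks shared a starter, say so.
7. If the difference is small enough for precision to matter, count cells in the fixed samples and fit those counts too. Anoxia changes cell dimensions, which can affect OD.

The isolate with the shorter doubling time is faster in anaerobic YES at 30 °C, provided that the difference exceeds its uncertainty. List lag and plateau separately, since neither measures the exponential rate.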